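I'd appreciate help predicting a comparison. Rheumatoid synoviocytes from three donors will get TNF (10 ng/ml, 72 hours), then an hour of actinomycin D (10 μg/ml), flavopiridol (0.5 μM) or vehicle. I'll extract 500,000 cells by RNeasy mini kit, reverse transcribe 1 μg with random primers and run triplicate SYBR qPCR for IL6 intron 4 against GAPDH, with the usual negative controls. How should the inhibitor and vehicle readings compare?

Let's draw what the primers see. Intron 4 is present in nascent and unspliced IL6 RNA, which random primers will copy. That pool is filled by transcription and emptied by splicing and intron degradation, usually over minutes. Rheumatoid synoviocytes sustain IL6 expression under TNF, so at 72 hours we expect the vehicle cells still to be filling it.

Now we add the drugs. Actinomycin D at 10 μg/ml stalls elongation, while flavopiridol at 0.5 μM blocks release of paused polymerase. Polymerases already past the pause keep going under flavopiridol, but IL6 is only about 5 kb, so at roughly 2 to 3 kb per minute they finish within a few minutes. If the intron signal has a half-life of roughly 5 to 15 minutes, an hour leaves about 6% or less. Mature GAPDH mRNA barely changes in that time.

Could genomic DNA hide the fall? Intronic primers amplify it, and an RNeasy column lets some through. However, we have only about two gene copies per cell, most of which are removed, against multiple nascent copies from a strongly induced gene. DNA would have to rival that RNA to obscure the result. It is more likely to set a floor under the inhibited samples, which the no-RT control will reveal and DNase can lower. Stalled or slowly spliced transcripts could also leave a residue, especially with actinomycin, but most of the starting signal would have to be stable to erase the contrast.

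We should therefore see both inhibitors reading far below vehicle in all three donors. As a rough estimate, we expect a five- to twentyfold fall, or an intron Ct about 2 to 4 or more cycles later, with GAPDH nearly unchanged. That would indicate that IL6 is still being actively transcribed after 72 hours of TNF.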